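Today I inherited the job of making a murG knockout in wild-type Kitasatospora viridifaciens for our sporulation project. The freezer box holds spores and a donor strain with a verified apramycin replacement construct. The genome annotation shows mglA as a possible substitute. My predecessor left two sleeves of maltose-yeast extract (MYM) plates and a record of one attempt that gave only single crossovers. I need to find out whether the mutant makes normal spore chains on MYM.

I need separate media for obtaining this mutant and examining it. Even with MglA present, MYM selection can miss deletions that would later grow well there. I will select, restreak and screen for backbone loss on LPMA, the L-phase medium with 20% sucrose, at 30°C, so the second crossover happens on it. When sensitive PCR finds no intact murG, I will move the isolates straight to MYM and inspect spores after seven days. The evidence is only qualitative, so some inherited plates will serve for a parallel selection.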